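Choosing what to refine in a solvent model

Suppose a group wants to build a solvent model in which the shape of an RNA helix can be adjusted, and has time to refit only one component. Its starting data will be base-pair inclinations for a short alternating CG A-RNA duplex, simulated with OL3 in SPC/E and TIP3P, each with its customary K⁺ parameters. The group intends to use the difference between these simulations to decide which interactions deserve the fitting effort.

Most people would subtract the two mean inclinations, find SPC/E higher by about 1–2°, and start adjusting the interactions between water and RNA. Yet much of that gap comes from the potassium parameters that accompany each water. A water term fitted to the whole gap would absorb an ion effect, and could mislead when the ions were changed or removed. Water does contribute, but the exact shares are not established, so the group must estimate them before choosing its target.

First, build all four pairings of the two waters and two ion sets. Give them the same box size and the same ion numbers. This is the essential step, because it allows each component to change while the other stays fixed.

Second, simulate each pairing, with replicates to gauge noise. A run length of 1 μs is workable. Average inclination after excluding the two terminal base pairs at each end.

Third, count K⁺ within about 3.5 and 6.3 Å of the RNA to see whether binding follows the ion set. Extra binding is only a possible explanation for the more compact helix, and contact counts in neutralized RNA can change twofold with little change in inclination. The choice of target should therefore rest on inclination itself.

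Fourth, let I(w,p) denote inclination in water w with ion set p, where A stands for SPC/E and B for TIP3P, and calculate:

Ion effect = [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2

Water effect = I(A,A) − I(B,B) − ion effect

Finally, compare the two single swaps, I(A,A) − I(A,B) and I(B,A) − I(B,B). If they agree within noise, spend the fitting effort on the component with the larger effect. If they disagree beyond noise, credit both components, choose the water model first, and refit the ions in that water.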